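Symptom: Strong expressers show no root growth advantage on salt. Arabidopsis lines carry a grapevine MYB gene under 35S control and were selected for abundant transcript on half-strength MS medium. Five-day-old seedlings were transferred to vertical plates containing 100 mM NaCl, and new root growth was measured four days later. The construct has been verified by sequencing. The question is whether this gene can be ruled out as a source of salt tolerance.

Measure the transgene's RNA in roots growing on the salt plates, and reselect your lines from those values. Stress can weaken promoter activity or hasten RNA decay, so abundance on plain medium may vanish just when protection is needed.

Transfer five-day-old seedlings of all lines and wild type to fresh plates with or without 100 mM NaCl. During the four-day growth window, take three or more independent root pools per treatment. Subtract the mean Ct of references unaffected by salt from the transgene Ct to obtain ΔCt. Order lines by salt ΔCt, smallest first, and list retention, 2^−(ΔCt salt − ΔCt plain), next to root growth.

- If retention is near one, within replicate variation, transcript loss does not explain the result.
- If a single line declines, suspect its insertion and substitute another.
- If independent lines decline, the gene cannot be ruled out. Use an unrelated reporter with identical promoter and terminator to locate the cause.

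Evidence for this failure is still narrow, so confirm a decline before rebuilding anything.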